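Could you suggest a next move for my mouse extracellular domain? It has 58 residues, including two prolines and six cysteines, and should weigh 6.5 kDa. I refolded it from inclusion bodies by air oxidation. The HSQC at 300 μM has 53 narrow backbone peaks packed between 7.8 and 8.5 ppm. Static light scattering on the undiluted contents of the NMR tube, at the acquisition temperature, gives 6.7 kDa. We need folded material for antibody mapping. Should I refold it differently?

Yes, I would work on the refolding. A crowded spectrum can misrepresent a folded protein when the molecules assemble into particles so large that their core peaks disappear. In that case I would first try dilution and CHAPS. But your scattering measurement gives the monomer mass for the actual NMR sample, and scattering is especially sensitive to large species. You also see 53 of the 58 − 2 − 1 = 55 possible peaks. You can treat this preparation as unfolded and proceed as follows.

1. Measure the intact mass with and without reduction, allowing for the isotope label. Three disulfides lower the mass by about 6 Da. Check free thiols with Ellman's reagent as well, so that you know whether oxidation finished.

2. Run analytical reverse-phase HPLC. Several peaks of identical mass that merge on reduction point to disulfide isomers. A single peak could still be the wrong isomer.

3. Fully reduce and denature the protein, remove the reductant, and dilute it into a redox buffer. Try about 0.05 mg/mL protein at pH 8 with 2 mM reduced and 0.5 mM oxidized glutathione, then vary the ratio and temperature. Spend most of your effort here, because thiol exchange lets incorrect bonds rearrange, whereas air oxidation can trap them.

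4. Purify the main products separately and record an HSQC of each in your original buffer. Look for about 55 backbone peaks with many outside the central region.

5. Map the disulfides of the best product by digestion without reduction, followed by mass spectrometry. Good dispersion does not establish native pairing, and your antibodies may depend on it.

6. If nothing folds, check whether the family requires calcium or another cofactor, and whether your construct omits a terminal strand or a cysteine's natural partner. Supply the cofactor or extend the construct before screening more buffers.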